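Dear colleague,

A measurement that is already at its maximum can stay there while much of what drives it is taken away.

Bees taught that a mixture of scents means sugar will extend their mouthparts to each ingredient, seemingly having learnt them equally. Dilute the scents tenfold below the weakest training level and differences can appear. At full strength, even a weak memory probably sets off the response.

Yeast offer another case. They ferry certain proteins into compartments called peroxisomes using a carrier made in great excess, so a transport mutant can deliver its cargo normally. Reduce the carrier, and the mutant falters while normal cells cope. In each case, scarcity reveals what plenty hid.

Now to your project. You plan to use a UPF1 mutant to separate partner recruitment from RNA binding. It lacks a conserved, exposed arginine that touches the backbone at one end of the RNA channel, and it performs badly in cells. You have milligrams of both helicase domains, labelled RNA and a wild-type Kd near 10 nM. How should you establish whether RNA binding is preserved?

You hope to call something unchanged, and favourable conditions make that conclusion too easy to reach. In a typical pulldown, micromolar RNA would be your undiluted scent or surplus carrier. At 1 µM protein and 2 µM sites, tenfold weaker binding gives 92% occupancy instead of 99%. You could blame the partner for a phenotype partly due to RNA.

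A channel with so many contacts can give up one, even a conserved one that matters in cells, and yield an almost normal band. The remaining contacts and saturation are probably responsible, but labs haven't all found the same thing, so test yours. Keep RNA near 0.1 nM, titrate each protein from 1 nM to 1 µM, and fit gel-shift curves. Call RNA affinity preserved only if the two Kd values agree within a suitably small error.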